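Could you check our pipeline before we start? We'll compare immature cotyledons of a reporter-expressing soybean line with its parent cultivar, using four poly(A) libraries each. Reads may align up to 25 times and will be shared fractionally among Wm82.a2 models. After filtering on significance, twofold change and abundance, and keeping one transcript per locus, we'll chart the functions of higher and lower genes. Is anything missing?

Each of your filters asks whether a signal is convincing, and none asks what molecule produced it. An unwanted material that differs between groups gives a perfectly convincing signal, and if the reference offers it many places to land, it gives many.

For you, that material is the rRNA left after poly(A) selection, and it lands on dozens of ribosomal DNA segments that Wm82.a2 treats as genes. Fractional sharing is unlikely to help, because dividing reads among copies preserves the difference between groups. Were the reporter libraries to retain less rRNA, possibly as an extraction artifact, your chart would show a swath of apparently repressed genes. With more, the swath would switch sides.

What's missing is a separate count of the rDNA models, which can come through all your filters together. A quarter to a third of one list is possible, though the evidence is too narrow to predict your share. Flag anything matching nuclear or organellar rRNA at around 90% identity over 100 bases, whatever its protein annotation says. Leave ribosomal protein genes in, as they encode real mRNAs. Remove the flagged models ahead of normalization and testing, state the higher and lower counts with and without them, and chart only the cleaned lists.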